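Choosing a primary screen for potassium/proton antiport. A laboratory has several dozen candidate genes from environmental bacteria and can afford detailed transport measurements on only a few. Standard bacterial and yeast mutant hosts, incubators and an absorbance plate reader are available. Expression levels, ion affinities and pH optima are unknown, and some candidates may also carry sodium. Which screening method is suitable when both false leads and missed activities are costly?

Use growth complementation in an antiporter-deficient E. coli host, such as TO114 or KNabc, across several conditions. A single condition would miss too many candidates with unknown properties.

1. Clone into a tunable, low-copy vector with a detection tag. Include empty vector, a known potassium antiporter and a sodium-only antiporter to check for rescue by trace sodium.
2. Record triplicate 24-hour growth curves at two induction levels in 1% tryptone, 0.5% yeast extract and 100 mM HEPES-Tris at pH 7 and 8. Omit KCl, since it lets negative controls grow at pH 8, and compensating with pH 8.5 can stop real positives. All controls should grow at pH 7, and only the potassium antiporter at 8. Otherwise, adjust the pH in small steps.
3. Retest hits from fresh transformants. Tolerance of 0.8 to 1.0 M KCl at pH 7 adds support, with matched sorbitol to exclude general osmotic protection. Test NaCl separately, keeping candidates that also rescue there.
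4. Retest negatives with 87 mM KCl at pH 8 and 8.5, since low-affinity transporters may need it. Check their membrane expression too, since an unexpressed gene is still untested.

Give negatives a further chance in a potassium-uptake mutant such as TK2420 on limiting potassium, where either improved or worsened growth can reveal transport, provided the effect disappears with ample potassium. Yeast lacking NHA1 and the ENA pumps is useful for genes toxic in E. coli, but bacterial proteins may be mistargeted there.

Growth cannot establish proton coupling, so spend the detailed measurements on everted-vesicle assays of the most reproducible hits, chosen from different sequence families.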